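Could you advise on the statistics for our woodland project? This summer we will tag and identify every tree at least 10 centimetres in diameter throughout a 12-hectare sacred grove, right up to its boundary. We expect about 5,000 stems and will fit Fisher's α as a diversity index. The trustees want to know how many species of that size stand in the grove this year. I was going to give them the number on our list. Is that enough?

Yes, give them the number on your list.

Extra care is needed when plots cover a small part of a region and a logseries is used to project the rest. With 1% of a species-rich area surveyed, the projected total has a standard error about three to five times what Fisher's variance suggests, and I would have you use the area-based variance.

You, however, will visit every qualifying tree, and the trustees are asking about that same ground in that same year. No unsampled area remains in which further species could be hiding. Your total is a direct count, so it needs no extrapolation interval, and it stands whether or not the abundances follow a logseries. Fitting α alongside it changes none of this.

Here is the plan I suggest.

1. Work through the grove in marked strips so that each stem is recorded once.
2. Resolve doubtful identifications and merge synonyms.
3. Count the species s and the stems n.
4. Solve s = α ln(1 + n/α) for your diversity index.
5. Report s as the grove's richness, together with the census year and the diameter limit.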